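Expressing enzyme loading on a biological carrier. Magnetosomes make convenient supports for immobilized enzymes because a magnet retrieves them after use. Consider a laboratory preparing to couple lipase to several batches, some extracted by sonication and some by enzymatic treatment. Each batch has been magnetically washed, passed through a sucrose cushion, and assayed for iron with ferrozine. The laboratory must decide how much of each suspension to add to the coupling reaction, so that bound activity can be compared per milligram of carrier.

Equal amounts of iron provide equal amounts of carrier only when the iron is in released particles. A bacterium that escapes lysis still responds to a magnet, and neither repeated washing nor 60% sucrose reliably removes it. Its crystals are inaccessible to lipase, and they may account for just 25–45% of its iron. A poorly lysed batch can thus seem the richest while supplying the least magnetosome surface.

The size of the error follows from a mass balance:

Measured iron / free magnetosome iron = 1 + k × u / [f × (1 − u)].

Here u is the fraction of cells left intact, f is the fraction of cellular iron in magnetite, and k is the recovery of intact cells relative to free particles. When k is 1, the overestimate is roughly 25–45% at 90% lysis but only 2–4% at 99%. Completeness of lysis therefore deserves the most attention.

First, determine u for every batch by flow cytometry or microscopy, counting cells with a permeant DNA stain before and after disruption. Second, favor mechanical breakage. About 20 minutes of cold, pulsed probe sonication is a good starting point for thorough release, while homogenization suits larger volumes. Third, inspect many electron microscopy fields at low magnification, and repeat disruption and purification if cells are present. Fourth, evaluate the equation for k from 0 to 1 and f from 0.25 to 0.45, remembering that growth conditions alter f. Differences within that range do not demonstrate more carrier.

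Finally, since these bounds are theoretical and direct evidence is limited, compare an aliquot that has been thoroughly disrupted and rewashed with one that has only been rewashed. Carryover is indicated if the first loses more iron as its cells vanish.

Once the batches are almost fully lysed and free of cells, assay them again, dispense equal iron, and proceed with coupling.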